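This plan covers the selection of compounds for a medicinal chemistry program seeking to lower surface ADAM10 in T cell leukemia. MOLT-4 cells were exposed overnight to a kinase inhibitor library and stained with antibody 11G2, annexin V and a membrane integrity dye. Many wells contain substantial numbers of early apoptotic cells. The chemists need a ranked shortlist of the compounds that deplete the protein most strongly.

Ranking on whole-well fluorescence would reward compounds that simply trigger apoptosis. Apoptotic T cells can become almost 11G2-negative despite increased ADAM10-dependent shedding, probably because externalized phosphatidylserine tucks the binding site against the bilayer. Dye exclusion does not remove these cells.

1. Restrict ranking to dye-negative, annexin V-negative events, dividing background-corrected treated signal by the corresponding vehicle signal.
2. Mark wells with too few such events as unresolved.
3. Advance a compound only after surface biotinylation of intact cells and a denaturing ADAM10 immunoblot confirm depletion.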